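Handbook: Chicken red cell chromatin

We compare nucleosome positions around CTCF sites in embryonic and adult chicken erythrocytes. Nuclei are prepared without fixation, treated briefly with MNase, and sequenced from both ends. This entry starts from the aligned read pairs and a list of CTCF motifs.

1. Profile flanking nucleosomes with 162–188 bp fragments, omitting the 147 bp class. Light digestion leaves linker attached, while conventional windows may count bound CTCF as nucleosome.
2. Track 122–137 bp separately, because bound sites can yield fragments this large.
3. Plot length against distance from the motif, since findings vary between labs. Keep the nucleosome minimum above the central cluster.
4. Before naming that particle or claiming CTCF loss, run CTCF ChIP at both ages and H3 ChIP after light and heavier digestion, because fragile nucleosomes may contribute.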